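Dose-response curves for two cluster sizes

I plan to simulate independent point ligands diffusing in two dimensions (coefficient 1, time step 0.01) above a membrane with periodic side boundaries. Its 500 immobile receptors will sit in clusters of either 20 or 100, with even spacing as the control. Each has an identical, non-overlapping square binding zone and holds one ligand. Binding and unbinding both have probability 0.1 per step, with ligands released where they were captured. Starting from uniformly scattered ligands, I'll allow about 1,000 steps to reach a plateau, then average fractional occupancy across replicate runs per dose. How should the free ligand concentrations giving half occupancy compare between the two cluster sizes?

The half-occupancy concentrations should be the same for clusters of 20 and 100, within sampling error, and both should match the evenly spaced control.

Your ligands do not interact, the zones have equal areas and do not overlap, and release returns each ligand to where it was captured. Unbinding therefore reverses binding, and at equilibrium the free ligand is uniformly distributed. Every receptor sees the same concentration regardless of its neighbours. Occupancy should follow approximately c/(c + Kd), and with equal binding and unbinding probabilities, Kd is roughly one free ligand per binding-zone area.

Could 500 receptors be too few, given that they make only five large clusters? That would matter if receptors in a cluster switched cooperatively, but yours bind independently. At half occupancy, a single snapshot fluctuates by roughly 0.02 in fractional occupancy, which averaging reduces further. A finite pool can also be depleted of ligand, but this is the same for each layout, and you are comparing free concentrations. Receptor number therefore affects precision without separating the curves.

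Clustering does change the kinetics. Neighbouring receptors compete for arriving ligands and recapture departing ones, so clusters of 100 may approach the plateau more slowly. Once they have reached it, slower net capture is balanced by slower escape, and the ratio of the two half-occupancy concentrations should be about 1.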